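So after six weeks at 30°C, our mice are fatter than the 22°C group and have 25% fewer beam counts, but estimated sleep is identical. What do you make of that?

The fat gain looks like a normal response to thermoneutrality. At 30°C mice spend much less energy keeping warm, and intake often does not fall enough to compensate, which probably explains more of the fat than inactivity does. They may be moving less while awake, or sleeping more undetected. Beam scoring can hide extra sleep in diet-induced obese mice, with cutoffs anywhere from 20 to 50 seconds, and might do so in yours.

I would check three things:

1. Compare counts per mouse in two-hour bins, split by light and dark phase, to locate the drop.
2. Compare food intake and, if available, energy expenditure, using body mass as a covariate.
3. See whether activity fell before the weights diverged, which would favor temperature over fatness as the cause.

Report the counts as locomotor activity. Beams only measure movement, and warmth can also alter sleep stages, so use EEG in a subset of each group before claiming that sleep is unaffected.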